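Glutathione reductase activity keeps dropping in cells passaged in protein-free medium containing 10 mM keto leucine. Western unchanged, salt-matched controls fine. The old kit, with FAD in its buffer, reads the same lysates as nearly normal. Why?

Your cells are probably short of FAD, and I'd first suspect that keto leucine is degrading its precursor, riboflavin, in the medium. Glutathione reductase needs FAD, so normal protein with low activity that returns in an FAD-containing buffer points to enzyme lacking its cofactor. Confirm this by assaying one lysate in the current buffer with and without about 5 µM FAD, preincubated for 15 minutes at 37°C. An activation ratio above roughly 1.3, with controls near 1, supports it and excludes other kit differences.

There are three plausible routes:

- Keto leucine can speed riboflavin breakdown without cells, though how much in your medium is uncertain. Measure riboflavin in both cell-free media, fresh and after your usual storage and incubation, using standard addition or a labelled internal standard. Prepare both from the same fresh base, add keto leucine just before use and keep them dark, then recheck.
- Riboflavin supply may be marginal. Protein-free medium lacks serum's flavins, and keto leucine catabolism uses flavoproteins, which could increase demand.
- Keto leucine may impair riboflavin uptake or conversion to FAD. Suspect this if extra riboflavin persists in the medium but doesn't help, and try a lower keto leucine dose.

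Run treated and salt-matched cells with and without an extra 1 µM fresh riboflavin at each medium change for two or three passages, following the activation ratio. If it stays high, measure riboflavin, FMN and FAD in the cells to locate the block.

Keep reporting activity both with and without FAD, because the old kit masks the deficit. Other flavoenzymes may be affected too, which matters for any respiration or redox results.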